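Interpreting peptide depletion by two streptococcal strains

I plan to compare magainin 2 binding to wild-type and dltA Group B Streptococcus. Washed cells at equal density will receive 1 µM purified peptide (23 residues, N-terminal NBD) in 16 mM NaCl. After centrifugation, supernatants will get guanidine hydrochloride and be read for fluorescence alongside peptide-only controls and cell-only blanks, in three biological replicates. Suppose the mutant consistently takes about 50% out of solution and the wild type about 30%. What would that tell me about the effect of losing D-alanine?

D-alanine esters add positive charges to teichoic acids, partly offsetting their phosphates. Without DltA, the envelope should be more negative and attract more cationic peptide, especially in 16 mM NaCl, where screening is weak. Your controls make depletion a reasonable measure of that association: peptide-only tubes account for losses to plastic, cell-only blanks cover background, and guanidine evens out fluorescence differences caused by folding or aggregation.

Could the label be responsible? NBD removes the N-terminal charge and adds some hydrophobicity, so the exact percentages may differ for unlabelled magainin 2. However, all four lysines remain, and the molecule is still a cationic, amphipathic peptide carrying one small tag. Both strains also receive the same preparation. To mislead you about the direction, NBD would have to create a preference for the mutant that the parent peptide lacks, whereas removing a positive charge should, if anything, weaken that preference.

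At equal cell density, the mutant takes up about 0.5 µM and the wild type about 0.3 µM. The corresponding bound-to-free ratios are 1.0 and 0.43, a difference of roughly 2.3-fold, although a single concentration cannot separate tighter binding from more sites.

Your result would show that losing D-alanine increases magainin 2 binding to the cells, by about 1.7-fold under these conditions, as expected if D-alanylation normally limits electrostatic attraction of the peptide.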